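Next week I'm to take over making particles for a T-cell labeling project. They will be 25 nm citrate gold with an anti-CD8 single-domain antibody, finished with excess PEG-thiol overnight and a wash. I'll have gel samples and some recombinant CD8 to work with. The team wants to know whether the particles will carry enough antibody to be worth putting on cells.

I can't treat antibody added as antibody attached. Unmodified antibody can be undetectable after that thiol coat and wash, whereas a sulfur-terminated PEG linker keeps about half. So I'll couple mine to OPSS-PEG-SVA at 20 linkers per protein, add 50 antibodies per particle, and expect around 25.

Labs see different outcomes, so I'll make a little by plain adsorption too. After the final wash, I'll test both on CD8 dots beside antibody-free particles. If the adsorbed version binds well, I'll keep the simpler route. If it doesn't, I'll use the linker.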